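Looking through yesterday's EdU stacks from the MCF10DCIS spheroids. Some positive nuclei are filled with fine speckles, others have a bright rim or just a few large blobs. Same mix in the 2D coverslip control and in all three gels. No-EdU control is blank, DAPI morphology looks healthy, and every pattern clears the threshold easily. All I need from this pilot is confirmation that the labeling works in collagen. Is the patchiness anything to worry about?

No, those are the normal patterns of DNA replication, and your pilot shows that the labeling works in collagen. Different parts of the genome replicate at different times, so a short pulse catches each nucleus at its own stage of S phase:

1. Fine speckles throughout the nucleus indicate early S phase, when open chromatin replicates.
2. A bright rim, often with rings around the nucleoli, indicates mid S phase.
3. A few large blobs indicate late S phase, when the remaining heterochromatin replicates.

An unsynchronized population should contain all three. Seeing the same mix on the coverslip and in every gel, with a blank no-EdU control and healthy nuclei, is just what you would hope for.

Keep the EdU concentration, pulse length and click conditions as they are, and move on to the real experiment. When you come to quantify, segment nuclei on DAPI and score each one as positive or negative, counting all three patterns as positive. Counting objects in the EdU channel alone could turn one late S nucleus into several cells. Keep the pulse length and imaging settings the same across conditions, and make the click mix just before use, since it loses activity quickly.

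It is worth saving an example of each pattern from these stacks as a reference for anyone who helps with scoring.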